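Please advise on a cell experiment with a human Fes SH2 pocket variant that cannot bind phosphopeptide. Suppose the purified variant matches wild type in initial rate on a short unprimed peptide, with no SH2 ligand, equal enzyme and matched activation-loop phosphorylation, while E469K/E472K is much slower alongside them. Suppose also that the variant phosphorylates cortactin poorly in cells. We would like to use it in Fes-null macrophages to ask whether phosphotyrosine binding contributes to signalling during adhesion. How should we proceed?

Use it as a selective binding mutant and carry out an ordinary reconstitution experiment.

The interpretation of a pocket mutant is doubtful when the SH2 domain also activates its kinase by contact and lost activity is the only evidence. Fes has such a contact, and R483M shifts NMR signals on that surface of the isolated domain even without ligand. In the case you describe, however, the variant has normal catalytic activity with nothing bound. The slow E469K/E472K enzyme shows that your assay would reveal a damaged interface. That answers the concern, and you need no spectra or replacement mutant before moving on.

1. Introduce wild-type Fes, the pocket variant and empty vector into the same Fes-null macrophage background. Add a kinase-dead construct to define the signal that remains without Fes catalysis.
2. Select populations with similar Fes expression, preferably near the endogenous level, and confirm this by immunoblot.
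3. Hold the cells in suspension, take a baseline sample, and plate equal numbers on identically coated dishes.
4. Lyse them at the same times after plating, using buffer that contains phosphatase inhibitors.
5. Measure phosphorylated and total cortactin within the linear range of detection. Divide the first by the second, and compare each line's time course with the empty-vector control.
6. Repeat with independently prepared cultures, so that the comparison includes biological variation.

Wild type tells you how much signalling Fes can restore, and the variant tells you how much of that survives without a working phosphotyrosine pocket. If wild type restores the adhesion response and the equally expressed variant does not, conclude that SH2 phosphotyrosine binding is needed for that response. Show the purified-enzyme rates beside the cell data as the justification for your reagent, and start making the lines.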